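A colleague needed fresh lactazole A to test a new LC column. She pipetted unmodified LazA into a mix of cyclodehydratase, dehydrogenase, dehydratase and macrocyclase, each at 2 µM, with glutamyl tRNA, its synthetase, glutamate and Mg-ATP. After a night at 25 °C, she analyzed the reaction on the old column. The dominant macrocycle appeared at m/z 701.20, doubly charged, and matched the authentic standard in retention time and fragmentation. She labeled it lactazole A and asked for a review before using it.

Her assignment is sound, and she can go ahead with the column test.

The question to ask of a lactazole preparation is when the macrocyclase became available. If the azoles are installed and dehydration then runs to completion without it, all five free serines react and the main product is 18 Da light. If it arrives together with the dehydratase after a separate azole step, one normally dehydrated serine remains and the product is 18 Da heavy. Competition between dehydration and ring closure is the likely reason for both outcomes.

Here the unmodified precursor met all the enzymes at the same moment. That schedule gives native lactazole with very little over- or underdehydrated material, so the native mass was the right one to expect. Agreement with the standard in both retention and fragmentation is the normal evidence of identity, and she has it.

There is no reason to isolate a linear intermediate or repeat the reaction in stages. She should keep the label and use the same recipe for her next batch.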